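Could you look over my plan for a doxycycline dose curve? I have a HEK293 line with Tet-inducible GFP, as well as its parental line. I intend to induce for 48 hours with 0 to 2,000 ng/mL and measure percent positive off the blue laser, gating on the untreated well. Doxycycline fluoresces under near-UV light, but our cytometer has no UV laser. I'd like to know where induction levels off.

Negative cells count as induced whenever treatment lifts them over a fixed gate. The UV-excited compound trans-Ned 19 adds GFP-channel signal to mouse CD4+ T cells without a UV laser, presumably by fluorescing itself. Doxycycline need not behave that way, but checking is cheap.

Give parental cells vehicle or 2,000 ng/mL for 48 hours, acquire them identically, and apply the vehicle gate. If treatment brightens them or increases crossings, you can gate each dose on parental cells given that dose. If nothing changes, build the curve with your single gate.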